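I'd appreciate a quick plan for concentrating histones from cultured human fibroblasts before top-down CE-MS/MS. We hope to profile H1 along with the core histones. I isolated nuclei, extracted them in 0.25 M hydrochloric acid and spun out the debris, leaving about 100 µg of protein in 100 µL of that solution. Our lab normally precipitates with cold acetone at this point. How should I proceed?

Go ahead with acetone. It becomes a concern when histones have been eluted from gels into basic SDS buffer, where it can leave H1 undetectable and produce +98 Da satellites, probably through base-promoted condensation. Those samples call for about 25% trichloroacetic acid. Yours are in hydrochloric acid without SDS, so that reason to switch is absent.

1. Add 900 µL of cold acetone to the extract in a compatible tube, mix, and leave it overnight at −20 °C. Do not neutralize the extract beforehand.
2. Centrifuge at 16,000 × g for 10 minutes at 4 °C, then pipette off the liquid without touching the pellet.
3. Rinse twice with cold acetone to remove leftover acid, spinning after each rinse.
4. Let the solvent evaporate, dissolve the protein in LC-MS water, and dry it down under vacuum.
5. Take it up in your normal CE sample buffer.

As with any preparation, run a little of the starting extract beside the final sample on a gel to confirm recovery, then acquire your spectra as planned.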